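Truncation mapping is meant to show which regions a protein needs. I read today that a partial cut can abolish function while removing the whole region restores some, possibly because the remnant hinders the rest. A dispensable region then looks essential.

Similarly, infected mice lacking either of two T cell subsets can survive less well than mice lacking both. Nobody knows why, though the remaining subset may do damage when unrestrained. In both cases, removing more can leave more working.

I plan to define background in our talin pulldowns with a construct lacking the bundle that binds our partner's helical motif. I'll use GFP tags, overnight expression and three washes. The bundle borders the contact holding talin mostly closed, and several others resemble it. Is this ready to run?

I'm assuming that a removal only subtracts, yet the piece removed may have been restraining what stays. My bundle could be such a piece, with its relatives as the remainder. If they start binding, I'll subtract real signal as background. Unlike truncation mapping, this isn't reliably fixed by a cleaner cut.

So it isn't ready. Deleting a proven site in talin can raise recovery above wild-type, possibly by exposing more binding than it removes. I'll treat wild-type as potentially masked and take background from GFP alone. I'll also change the motif's most buried hydrophobic residues to alanine, which should disable binding at every bundle, and run three experiments normalised to captured bait.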